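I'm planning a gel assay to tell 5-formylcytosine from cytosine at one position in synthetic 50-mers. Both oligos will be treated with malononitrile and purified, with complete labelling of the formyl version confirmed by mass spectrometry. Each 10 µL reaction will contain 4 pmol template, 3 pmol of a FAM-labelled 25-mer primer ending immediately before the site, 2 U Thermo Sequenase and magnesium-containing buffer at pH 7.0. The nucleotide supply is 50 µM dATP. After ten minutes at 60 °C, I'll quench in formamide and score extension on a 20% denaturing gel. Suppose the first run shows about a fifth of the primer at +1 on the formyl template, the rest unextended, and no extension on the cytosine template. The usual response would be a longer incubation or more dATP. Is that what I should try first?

The malononitrile adduct makes formylcytosine pair like thymine, so A insertion on that template alone is the discrimination you want. What matters is whether the other four fifths of the primer are just slow, are unable to react, or are being extended and then shortened again.

Incomplete labelling would cap the yield, but your mass spectrometry excludes it, and the cyclized adduct should survive ten minutes at neutral pH. Template exceeds primer, and a typical 25-mer stays largely annealed at 60 °C with magnesium, so there is no particular reason to suspect unbound primer. Nor will dATP run out, since you have 500 pmol and have incorporated about 0.6 pmol.

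Could the added A come off again? A proofreading polymerase could repeatedly excise it, but Thermo Sequenase lacks that activity. Pyrophosphorolysis could also reverse the step, but incorporation has released only about 60 nM pyrophosphate against 50 µM dATP, and the enzyme is normally supplied with pyrophosphatase. The product could extend further if the next template base were T, but you would see longer bands. Reannealing to template after the quench would likewise give a slower band, not one at the primer position.

That leaves slow insertion as the natural reading. The enzyme faces an unnatural base, below its optimum pH, and 50 µM dATP may not saturate it. Raising the pH might help, but could also change the adduct's ionization and pairing, so time is the cleaner variable. Pushing the reaction risks some A misinsertion opposite cytosine, although your blank cytosine lane suggests there is room.

So yes, try a longer incubation first, sampling at perhaps 10, 30, 60 and 120 minutes. Carry the cytosine template through every time point, and take the time giving the most +1 product while that lane stays clean. I'm fairly confident the yield will rise, though a single time point can't tell you whether it will reach completion.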